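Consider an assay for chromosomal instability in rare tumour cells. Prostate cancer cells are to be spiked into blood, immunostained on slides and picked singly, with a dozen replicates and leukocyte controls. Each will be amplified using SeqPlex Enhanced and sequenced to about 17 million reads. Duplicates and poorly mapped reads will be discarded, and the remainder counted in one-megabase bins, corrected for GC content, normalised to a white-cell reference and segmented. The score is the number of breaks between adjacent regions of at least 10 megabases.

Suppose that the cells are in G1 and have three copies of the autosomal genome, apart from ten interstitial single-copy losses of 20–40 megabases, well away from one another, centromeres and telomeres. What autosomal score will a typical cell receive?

Ten interstitial losses give me twenty edges, each with at least 10 megabases on either side. Normalisation makes three copies the baseline, so triploidy adds no breaks, and each loss has a ratio of two thirds, or about −0.58 in log2 units. I need to see whether processing erases those steps or creates others.

Fixation crosslinks DNA, permeabilisation and washing can lose fragments, and nuclear staining with illumination can damage templates. Antibodies and blocking protein should do little to their relative abundance. SeqPlex is intended for small amounts of fragmented DNA, although it will amplify the survivors unevenly. Most of this variation averages out over megabases, while GC correction and the white-cell reference reduce the reproducible part. Even with a rough per-bin scatter of 0.3 log2 units, twenty independent bins give an error near 0.07, far below the step. Correlated noise would narrow that margin, but false breaks require sustained shifts over about ten bins, which the leukocyte controls should expose.

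Picking from the slide could also bring along a leukocyte. One whole diploid nucleus would change the ratio to four fifths, or −0.32, making losses harder to call. I would expect that in an occasional pick, rather than in the typical visually selected cell. Stray DNA in buffers would similarly have to approach a cell's worth to matter much.

Finally, 17 million reads provide roughly 5,500 per bin before filtering. Even if duplicate and mapping filters removed four fifths, counting noise would be only about 3%. The losses also avoid the poorly mapped centromeric and telomeric regions.

I therefore expect a typical cell to score about 20, with leukocytes near zero. An occasional poorly amplified cell may gain or lose a few breaks, but I see no reason for a systematic departure.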